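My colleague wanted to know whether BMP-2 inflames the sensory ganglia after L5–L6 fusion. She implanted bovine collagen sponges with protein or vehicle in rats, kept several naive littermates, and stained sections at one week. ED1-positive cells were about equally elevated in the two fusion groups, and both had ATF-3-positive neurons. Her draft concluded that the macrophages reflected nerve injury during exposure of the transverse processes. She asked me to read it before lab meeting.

The draft supports finding no added effect of BMP-2 on these counts, but its explanation overlooks the sponge in every fused rat. Macrophages break down absorbable collagen, and a vehicle-soaked piece can increase their numbers in ganglia and nerves that probably lie clear of it. The ATF-3 staining does not rescue the argument. Exposure alone can evoke that much ATF-3 with less macrophage accumulation.

For now, she should report the rise in both implanted groups, identify the sponge with its vehicle as a probable contributor, and acknowledge that its effect is confounded with surgery.

The most valuable change next time is to run exposure-only rats alongside the vehicle and BMP-2 rats, with the dissection held constant. Naive littermates and contralateral ganglia supply only a starting level. For each measurement, she should subtract naive from exposure-only to estimate surgery, exposure-only from vehicle to estimate the implant, and vehicle from BMP-2 to estimate what the protein adds. Injury and recruitment then need separate verdicts. Should the sponge raise macrophages while leaving ATF-3 unchanged, her original explanation is incomplete.

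She also needs harvests near days 1 and 3. One week suits macrophages, but it can miss the onset of injury and the peak of drug-driven inflammatory transcripts. She should express ED1 counts per tissue area and include the spinal nerve. Substituting bulk CD68 mRNA could reduce a real difference to a trend.

Before calling the cells damaging, she should line them up against pain behavior and inflammatory gene expression. A late arrival without either would fit resorption or healing.

What is known comes from few animals and little variety of material, and may not hold for implants contained within a disc, so her own estimate matters. Blaming collagen specifically, as opposed to its acidic vehicle, would take a saline-soaked sponge group. Claiming that protein and sponge interact would also take BMP-2 delivered alone.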